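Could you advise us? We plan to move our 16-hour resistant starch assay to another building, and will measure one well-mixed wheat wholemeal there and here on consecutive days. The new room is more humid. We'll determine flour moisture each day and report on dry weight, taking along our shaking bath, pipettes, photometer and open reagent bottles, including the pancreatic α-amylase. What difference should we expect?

Most people would ask about damp flour, but your daily moisture correction covers that.

Comparisons between sites often conceal a change in the source of a reagent, and separately manufactured batches can behave differently under the same label. In this assay, a different α-amylase lot can double the figure for wheat wholemeal while kit controls and purified starch stay put. It can also alter the ratio between flours, since they don't all move equally.

For that to open a gap between your two rooms, though, they would have to use different lots. You are carrying the same bottle across and testing the same flour, so whatever is peculiar to that enzyme applies on both days.

Expect agreement within your ordinary day-to-day scatter. Run your usual replicates and kit controls, and compare the two dry-weight means directly.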